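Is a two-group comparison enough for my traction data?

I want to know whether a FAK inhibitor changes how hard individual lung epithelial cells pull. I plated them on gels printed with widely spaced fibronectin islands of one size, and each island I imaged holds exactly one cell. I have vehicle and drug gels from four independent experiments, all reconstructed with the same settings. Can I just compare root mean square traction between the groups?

Yes. Extra conditions matter when the question concerns sheets, because control traction can plunge as a monolayer closes and reverse the apparent direction of a drug effect. You would then test both groups before and after closure. With one cell per island, you have no sheet to close, and your question is about individual cells anyway.

Average by gel, then by experiment. Calculate ln(drug/vehicle) for each experiment and report the mean with a confidence interval across all four. Describe it as a result for isolated cells, without extending it to monolayers.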